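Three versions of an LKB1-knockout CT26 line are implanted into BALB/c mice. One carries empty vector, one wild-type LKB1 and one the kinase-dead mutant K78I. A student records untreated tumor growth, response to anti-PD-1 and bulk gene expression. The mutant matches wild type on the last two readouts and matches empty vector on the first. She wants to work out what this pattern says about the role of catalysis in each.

Each readout arises from kinase activity passing through its own saturating response. Suppose rescue occurs when activity a exceeds a threshold t, with wild type at a = 1. K78I, despite its label, reportedly has a ≈ 0.1. Restored transcription and anti-PD-1 sensitivity then imply only thresholds below roughly 0.1, while unchecked growth implies a higher one. These thresholds are inferred. Kinase independence means rescue at a = 0, so she must add inactive D194A at matched expression and compare each readout. Knockout-like transcription, expected with D194A, would indicate a small but real catalytic requirement.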